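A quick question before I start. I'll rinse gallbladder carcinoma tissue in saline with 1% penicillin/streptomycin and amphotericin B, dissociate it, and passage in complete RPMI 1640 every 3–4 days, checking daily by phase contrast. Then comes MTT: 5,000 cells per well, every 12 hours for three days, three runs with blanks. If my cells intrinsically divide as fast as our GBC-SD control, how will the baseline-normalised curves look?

What we measure with MTT is formazan, which reflects cell number multiplied by reducing activity per cell. Our two lines may differ in that activity, but dividing each blank-subtracted curve by its own baseline cancels any constant difference. To separate the curves, something has to change during the three days. Unequal recovery from plating or earlier crowding could do so, although starting with 5,000 cells and taking the baseline after attachment should confine most of that to the ends of the curves.

Could something else contribute signal or slow the cells? Mycoplasma would survive our antibiotic rinse and escape phase contrast, and it can alter both growth and dye reduction. But we would need an infection to be present, and heavy enough to slow one line or progressively change its signal, since a steady proportional effect also cancels. Nothing described points to that. A routine mycoplasma PCR on both cultures is sensible when establishing a line, but infection is not the outcome we should predict.

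We should therefore expect the normalised curves to roughly overlap, starting at one and rising together, perhaps flattening near confluence. As a rough illustration, a shared doubling time of 36 hours would bring both to about fourfold at 72 hours, even if their raw absorbances differed. On a logarithmic axis, we would see matching slopes through the exponential phase, whereas a slower line would fall progressively behind.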